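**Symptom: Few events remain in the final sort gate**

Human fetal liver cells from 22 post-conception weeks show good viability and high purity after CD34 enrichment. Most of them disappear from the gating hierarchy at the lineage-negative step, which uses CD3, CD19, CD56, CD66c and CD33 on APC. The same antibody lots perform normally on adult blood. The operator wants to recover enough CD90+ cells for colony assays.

**Likely cause:** The staining may well be real. Both CD66c and CD33 label a large part of the CD34+ compartment in mid-gestation liver, so the gate may be rejecting stem cells. Thawing more vials would only repeat that selection.

**Diagnosis:** Restain an Fc-blocked aliquot with the APC antibodies split into individual channels. Set cutoffs using fluorescence-minus-one controls made from the same liver. Without applying any lineage gate, select CD34+CD38−CD45RA−CD90+CD49f+ cells and calculate what percentage each antibody would reject. Repeat this for every donor. If the signal looks artificial, review titration and compensation or unmixing, and test a different clone.

**Remedy:** Drop CD66c and CD33 from the mixture unless they reject almost none of those cells. Check any upstream depletion kit for them too. Do not simply slide the APC cutoff past the main peak, which would also admit unwanted lineages. Recalculate the input from the revised gate frequency.

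**Limits:** This pattern is not well quantified, so rely on your own measurements. Overlap with stem markers does not prove that the recovered cells engraft.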